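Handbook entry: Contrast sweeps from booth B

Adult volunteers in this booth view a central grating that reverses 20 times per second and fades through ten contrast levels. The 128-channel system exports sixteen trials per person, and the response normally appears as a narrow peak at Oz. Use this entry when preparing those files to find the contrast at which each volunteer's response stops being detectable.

Most people start with the whole-head average reference because it preserves amplitude. Unfortunately, it also preserves shared occipital noise.

1. Repair bad channels, since each matters greatly in a small reference.
2. Subtract the Oz, O1, O2, POz and Iz mean from all channels. This Laplacian-like operation can cancel proportionally more noise than response, steadying thresholds.
3. Analyze the single electrode with the highest mean z at the five strongest contrasts, because the cluster's waveforms now sum to zero.
4. Compare both references on z-scores and repeatability, because microvolts fall even when detection improves.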